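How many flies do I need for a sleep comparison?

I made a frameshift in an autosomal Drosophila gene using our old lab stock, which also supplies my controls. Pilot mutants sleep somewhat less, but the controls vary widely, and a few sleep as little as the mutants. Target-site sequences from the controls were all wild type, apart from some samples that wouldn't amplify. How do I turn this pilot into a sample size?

Check those controls before using their mean and variance. The failed samples could be homozygous for an existing deletion, whose heterozygous carriers would sequence as wild type. Null controls would shrink your difference and inflate the spread. Retest the failures alongside an unlinked locus, and see whether they were the short sleepers. Then use quantitative PCR to choose parents with a target-to-autosomal-reference ratio near 1, rejecting those near 0.5. If deletions turn up, repeat the pilot with cleared families. For 80% power at two-sided 5% significance, use about 16 × (SD/difference)² flies per group.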